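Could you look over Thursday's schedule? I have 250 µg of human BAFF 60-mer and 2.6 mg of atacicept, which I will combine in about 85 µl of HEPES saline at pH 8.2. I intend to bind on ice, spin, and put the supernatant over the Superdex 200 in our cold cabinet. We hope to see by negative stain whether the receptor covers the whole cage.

Move the column, buffer and collector to room temperature, and plan to load the redissolved pellet. On ice, almost all of this complex precipitates, so your supernatant would contain little besides atacicept. Do not take the heavy deposit as proof of irreversible crosslinking. Check that a chilled aliquot clears on warming, then collect the cold pellet and take it up in your buffer at room temperature, where it should return to whole, receptor-coated cages. Inject that solution, collect the peak preceding free receptor, and keep it off ice until you make grids.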